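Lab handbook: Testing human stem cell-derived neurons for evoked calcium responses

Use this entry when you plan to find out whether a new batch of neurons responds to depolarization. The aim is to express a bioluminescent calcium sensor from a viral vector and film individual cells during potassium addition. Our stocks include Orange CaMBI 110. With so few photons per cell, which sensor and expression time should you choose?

1. Start with BRIC and 100 µM diphenylterazine. In embryonic mouse neurons and HeLa cells, overexpressed Orange CaMBI 110 forms fluorescent puncta, and affected cells emit weakly and do not respond. BRIC, expressed the same way, stays free of puncta and responds more strongly. For human neurons this is a starting choice, so check it.
2. Count diffuse and punctate cells by fluorescence on days 3, 4 and 5 after transduction. Bioluminescence alone can make a punctate culture look as though it merely needs longer.
3. If Orange CaMBI 110 is required, try day 4 first, with 100 µM furimazine. Mouse neurons given about 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110 per 35 mm dish are usable then and extensively aggregated a day later. Your timing may differ.
4. Exclude punctate cells before stimulating with about 30 mM final potassium, and report their share. Their silence could make a good batch look poor.
5. Extend expression only while cells remain diffuse and responsive, because waiting can cost usable cells. Once puncta are widespread, restart with BRIC.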